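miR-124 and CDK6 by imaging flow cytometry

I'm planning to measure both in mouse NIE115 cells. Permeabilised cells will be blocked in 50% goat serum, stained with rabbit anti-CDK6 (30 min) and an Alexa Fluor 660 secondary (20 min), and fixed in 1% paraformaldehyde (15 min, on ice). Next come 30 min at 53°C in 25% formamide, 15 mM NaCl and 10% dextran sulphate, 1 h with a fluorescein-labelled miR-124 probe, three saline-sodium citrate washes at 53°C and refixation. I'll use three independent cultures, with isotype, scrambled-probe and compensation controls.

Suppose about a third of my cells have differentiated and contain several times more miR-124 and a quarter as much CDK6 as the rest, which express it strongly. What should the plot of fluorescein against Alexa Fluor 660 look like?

Let's follow a miR-124 molecule and a CDK6 molecule through the day. We'll take the cells to have been fixed as part of permeabilisation, as is usual for intracellular staining. Their differentiation state is then frozen, and neither the serum nor the heat can provoke a biological response.

Our miR-124 first waits an hour or more in open cells, initially in goat serum containing ribonucleases. Could it be digested or washed away? Some probably will be, but mature microRNA is largely sheltered in Argonaute, which fixation anchors in the cell. To erase a severalfold difference, the loss would have to be nearly complete or strongly favour the differentiated cells. Partial loss from both populations is likelier, and that mainly dims the signal. If the cells really were permeabilised unfixed, leakage would be serious, so we would need to fix them first.

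Meanwhile, our CDK6 picks up its antibodies under mild conditions, and paraformaldehyde crosslinks the complex in place. It then spends over 90 minutes at 53°C, mostly in formamide. That could loosen unfixed antibodies, but ours are tethered and no longer need to recognise anything, and Alexa Fluor 660 is a small dye that does not depend on protein folding. We might lose some brightness, but with strong starting expression we would have to lose most of it to obscure a fourfold difference.

So, with fluorescein on the vertical axis, we should see an inverse pattern. About two thirds of the cells will sit at the lower right, high in CDK6 and low in miR-124, and about a third at the upper left. Background will probably compress the separations below the true ratios, and partly differentiated cells may bridge the clouds. The isotype and scrambled-probe controls will show us the floor on each axis.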